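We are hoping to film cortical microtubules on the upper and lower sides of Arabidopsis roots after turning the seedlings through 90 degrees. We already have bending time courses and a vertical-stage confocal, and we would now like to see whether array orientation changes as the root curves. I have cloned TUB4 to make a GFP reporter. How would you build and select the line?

Most people would tag wild-type TUB4 under its own promoter, then try more lines or 35S when the roots looked hazy. That fusion labels shoots but stays cytosolic in roots. Further screening rarely helps, and 35S compromises growth and survival.

Start with TUB4 carrying alanine at Thr166 instead, because this substitution is what delivers strong root labelling. Count from tubulin's initiator methionine. Attach GFP to the N-terminus of the full coding sequence and express it from about 1.5 kb of native promoter.

View the bending region in some ten independent lines, preferably alongside the unmutated fusion, and select for well-defined filaments with low background. Record crossings per micrometre along a line spanning each cell, and verify the peaks with tubulin immunostaining.

Because helical growth would confound your bending measurements, compare skewing, cell-file twisting and elongation with untransformed roots. The reported normal growth rests on qualitative observation. Add an independent marker before measuring catastrophe or shrinkage, or testing a role for NEK6 or tubulin phosphorylation.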